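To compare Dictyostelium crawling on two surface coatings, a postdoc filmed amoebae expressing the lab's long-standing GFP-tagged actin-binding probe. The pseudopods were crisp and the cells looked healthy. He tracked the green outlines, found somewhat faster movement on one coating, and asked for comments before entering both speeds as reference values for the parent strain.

Entering these values now would credit the parent strain with speeds that may partly belong to the probe. Healthy images and long use cannot exclude this. In fly pupal fat body under Lsp2-Gal4, the previously used GMA-GFP changes speed without the abnormal actin seen when Utrophin-GFP slows cells. LifeAct-GFP, having no significant effect, is the choice there. That ranking may not hold in amoebae, so he must test his own construct.

The essential addition is a line without the probe. He should put the same red nuclear marker into probe-bearing and probe-free cells, then film both on each coating at matched developmental stage and frame interval. After correcting the nuclear tracks, he should divide path length by elapsed time and average within each independent culture.

For each coating, bias equals probe speed over probe-free speed, minus one. The probe is acceptable if the confidence interval across cultures allows only biases well below the fractional difference between coatings, and confocal movies show normal actin remodelling. Otherwise he should test lower expression or another probe.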